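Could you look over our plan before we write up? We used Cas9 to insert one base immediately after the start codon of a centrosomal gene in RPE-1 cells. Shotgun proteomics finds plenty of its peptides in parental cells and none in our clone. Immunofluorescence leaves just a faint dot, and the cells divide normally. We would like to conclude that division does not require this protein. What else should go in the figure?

Add a true null, because that dot may be protein. Such edits can leave up to roughly a tenth of normal levels, probably through downstream initiation, while shotgun proteomics finds nothing. That estimate comes from one protein, so measure yours.

Delete the whole gene independently, verify the locus, and confirm that the transcript is absent. Stain parental cells (W), your clone (M) and the null (N) together in replicate. From mean unsaturated intensities, calculate the remaining fraction as (M − N)/(W − N). Claim dispensability only if the null also divides normally.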